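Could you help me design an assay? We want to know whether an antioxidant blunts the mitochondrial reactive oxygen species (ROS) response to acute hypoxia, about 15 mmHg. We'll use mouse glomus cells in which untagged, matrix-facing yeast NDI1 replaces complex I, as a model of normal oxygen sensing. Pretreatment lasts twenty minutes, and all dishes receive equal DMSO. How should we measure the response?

The solvent would be most people's concern, but your matched DMSO covers that.

I'm more interested in your use of a repaired system to represent the original. An unrelated enzyme can bring a response back while producing it somewhere else, so a treatment may act on a source peculiar to the repair.

In ordinary glomus cells, hypoxia raises ROS in the intermembrane space and lowers it in the matrix. With NDI1, both rise. The enzyme probably spills electrons into the matrix when downstream flow slows, and the resulting peroxide may diffuse out. If you chose the customary intermembrane probe, a compound that merely mopped up this matrix peroxide could pass for a blocker of native signalling.

Put roGFP in the matrix, because NDI1 faces it and that is where the altered response shows. Include wild-type cells, and run each genotype with compound and vehicle. Record continuously through hypoxia and recovery, take the change in background-subtracted F400/F484 before reoxygenation, and check the probe with 0.1 mM hydrogen peroxide. With vehicle, expect a positive change in the rescue and a negative one in wild type. Report any suppression of that matrix rise as an effect in NDI1 cells, and test the native signal separately with intermembrane roGFP in wild type.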